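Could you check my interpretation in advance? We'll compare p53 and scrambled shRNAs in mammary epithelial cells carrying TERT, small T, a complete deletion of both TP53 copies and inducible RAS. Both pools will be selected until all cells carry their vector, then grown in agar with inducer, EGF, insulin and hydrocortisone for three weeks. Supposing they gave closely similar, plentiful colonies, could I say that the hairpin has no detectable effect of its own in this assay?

The usual worry would be untransduced cells diluting an effect, but your selection takes care of that.

A negative result under generous conditions also gives me pause, since a brake applied only during hardship goes unnoticed in times of plenty. In this mammary system, continuous supplements can let p53-intact controls grow like knockdowns, and three initial days without them exposes the difference.

For that masking to occur, though, the controls must have p53 to engage. Yours have no TP53 gene, so no feeding schedule could uncover a p53-dependent difference between the pools. Similar counts are just what you would expect from a hairpin with no target. Keep your normal feeding, and report such a result as no detectable off-target effect on colony formation under these conditions.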